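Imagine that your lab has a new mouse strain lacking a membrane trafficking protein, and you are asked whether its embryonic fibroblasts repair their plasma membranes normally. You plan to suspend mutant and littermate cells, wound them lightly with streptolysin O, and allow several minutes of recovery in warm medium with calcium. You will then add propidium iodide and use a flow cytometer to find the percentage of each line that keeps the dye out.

Think about where you will draw the line. The dip between the dim and bright peaks is tempting, but the whole dim peak can slide to the right without crossing it. Those cells have taken up dye, and you would score them as repaired. With a light wound and a long recovery, a leaky mutant can earn the same score as its littermate.

So begin by replacing your single dose with three or four, spanning about 50–300 ng/ml, plus a tube without toxin. Stronger wounds can expose a gap that gentle ones hide. Allow 1 minute of recovery in one set and 5 in another. Include calcium-free tubes at a nonsaturating dose, and match wounding and baselines between the lines before interpreting repair.

Now overlay the histograms and score every file twice, at the dip and at the upper edge of the untreated population. Laboratories disagree in their results here, so let your own cells decide. If shifted cells fall below the dip, try the tighter boundary first, and keep it if it repeatedly uncovers a difference that the dip conceals.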